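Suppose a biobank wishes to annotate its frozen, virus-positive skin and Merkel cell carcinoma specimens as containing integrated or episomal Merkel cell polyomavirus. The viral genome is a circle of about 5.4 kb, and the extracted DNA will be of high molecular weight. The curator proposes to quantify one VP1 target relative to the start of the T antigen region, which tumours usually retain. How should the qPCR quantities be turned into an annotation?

Let N viral copies carry the reference target. A copy yields product for region i only if both primer sites and everything between them remain joined. If a fraction f(i) is interrupted there, the measured count is N[1 − f(i)], and the ratio to the reference is

R(i) = 1 − f(i).

Integration opens the circle at variable positions. When the damage lies outside the VP1 amplicon, f(VP1) is zero and the ratio is 1, exactly as for an episome. To see a break wherever it falls, the amplicons must jointly cover the circle, and the deciding statistic must be the smallest R(i).

The equation also sets a limit. One broken copy among 50 gives 0.98, so a cutoff of 0.9 requires about a tenth of copies to be affected. Whole copies mask a break whether they are free or integrated in tandem.

This algebra does not supply an error rate for polyomavirus specimens, which has to come from comparison with junction sequencing. The curator should build overlapping 1–2 kb assays with individual standard curves, calibrate on intact viral plasmid, and make that comparison. Thereafter, any repeatable drop should be annotated as probable integration, and high-load negatives sent for sequencing.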